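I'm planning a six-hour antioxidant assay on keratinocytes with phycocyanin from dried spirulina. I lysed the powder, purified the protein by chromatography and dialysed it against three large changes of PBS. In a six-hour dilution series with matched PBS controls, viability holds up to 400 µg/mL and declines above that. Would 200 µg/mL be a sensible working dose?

Yes, go ahead with 200 µg/mL. When algal powder is homogenised and applied as a crude lysate, dried-on growth-medium residues can exaggerate its toxicity, and the biomass needs washing before disruption. Your chromatography and dialysis have already removed such residues, so remaking the preparation from washed powder is unnecessary. Read the viability curve as it stands. Half the highest tolerated concentration leaves a reasonable margin for the same exposure time. Keep the PBS volume equal across wells, and confirm viability alongside the antioxidant readout.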